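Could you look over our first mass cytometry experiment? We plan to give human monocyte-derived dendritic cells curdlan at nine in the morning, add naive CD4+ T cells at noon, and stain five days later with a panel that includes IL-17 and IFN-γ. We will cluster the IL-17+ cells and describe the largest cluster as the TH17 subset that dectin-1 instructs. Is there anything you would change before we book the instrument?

Yes, add the T cells two days later. After your 3 h of priming, expect about three quarters of IL-17+ cells to co-produce IFN-γ, against about a fifth after 48 h. Short-primed dendritic cells supply too little active TGF-β, which restrains co-production. Your largest cluster would therefore depend on your timetable, however many markers you stain.

1. Prime with curdlan for 48 h, and keep a 3 h control with the same donors and washes.
2. Co-culture 1:1 with naive T cells for five days.
3. Give extra 3 h co-cultures 20 ng/ml active TGF-β1, which cuts co-producers to about a fifth.
4. Give extra 48 h co-cultures 5 µg/ml anti-TGF-βRII, which raises them to about two thirds.
5. Before clustering, gate each arm for total IL-17+ frequency and the IFN-γ+ fraction of those cells.

Do not credit a double-positive cluster to curdlan on the 3 h arm alone. Book enough instrument time for all four arms, and name the priming time whenever you describe a subset.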